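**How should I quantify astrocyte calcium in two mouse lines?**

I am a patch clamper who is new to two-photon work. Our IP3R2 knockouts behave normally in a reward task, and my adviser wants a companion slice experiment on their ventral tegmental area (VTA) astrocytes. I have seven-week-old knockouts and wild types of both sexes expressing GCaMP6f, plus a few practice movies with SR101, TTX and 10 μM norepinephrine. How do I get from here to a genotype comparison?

**Best answer**

Two things matter most. First, prove that wild-type somata respond in your hands. Depending on the lab, nearly all respond or none obviously do, even at higher doses, and the cause is unknown. Use hippocampus as your positive control if the VTA stays dark. ATP can be a weak stimulus here, so don't reject slices over it.

Second, don't expect blank knockout movies. Most somata may give a long, low rise, reaching perhaps a third of the wild-type oscillation height. Simply counting them would make the lines look alike. This has little independent confirmation, so check your own traces.

At the rig, pick SR101-positive, expressing somata at 820 nm, where calcium doesn't affect their brightness. Then take three baselines at 920 nm and apply the drug for three minutes.

Afterward, calculate (F − F0)/F0 using pre-drug fluorescence as F0. Turn off any running baseline correction, which can flatten the knockout signal. Set time zero where the whole field passes its baseline mean by two standard deviations, and keep the next sixty seconds. Call a soma responsive at four standard deviations above its own baseline, but base your comparison on maximum amplitude and area relative to wild type. Skip frequency, because plateaus lack distinct peaks.

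For pharmacology, wash out and repeat with a blocker, judging the second-to-first ratio against repeats without one. Expect 10 μM prazosin to remove almost all the wild-type signal. In knockouts, either 100 μM 2-APB or 50 μM cyclopiazonic acid, started right after the first application, should abolish it. Since 2-APB also inhibits store-operated entry, check that 25 μM BTP-2 leaves the response intact. That would suggest other IP3 receptors without proving their role.

Finally, bath application may not mimic natural release, and normal behavior doesn't rule these astrocytes out. Astrocyte-specific receptor knockdown would address that more directly.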